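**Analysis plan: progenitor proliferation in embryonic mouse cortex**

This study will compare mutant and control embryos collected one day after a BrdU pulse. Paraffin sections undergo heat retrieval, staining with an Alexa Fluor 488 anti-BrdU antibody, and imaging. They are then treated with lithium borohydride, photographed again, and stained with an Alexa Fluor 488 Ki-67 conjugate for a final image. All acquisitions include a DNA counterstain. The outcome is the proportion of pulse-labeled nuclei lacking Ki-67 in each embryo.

We will use standard sequential scoring, with both markers read in green. Sharing that channel becomes a problem when the pulse label is EdU clicked with AZDye 488 azide, which stays fluorescent after borohydride and makes labeled nuclei appear positive for later markers. Our label is BrdU, detected by Alexa Fluor 488 on an antibody. That conjugate type bleaches well, and no clicked dye is present, so the planned order and channel assignment can stand.

1. Files will be coded to conceal genotype. An analyst will outline anatomically matched cortical regions and exclude torn or detached areas.
2. The three acquisitions will be aligned on the DNA counterstain. One set of nuclear masks will be applied throughout, with manual inspection in the crowded ventricular zone.
3. As in any iterative staining run, the intermediate image will be used to confirm that the bleach worked. It will be acquired at the Ki-67 settings after 15 minutes in 1 mg/mL lithium borohydride.
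4. The BrdU threshold will come from tissue that received no pulse. The Ki-67 threshold will come from adjacent sections processed without that antibody. Both will be fixed before genotypes are revealed.
5. Each nucleus will be classified for BrdU from the first image and for Ki-67 from the final image, after local background subtraction.
6. The outcome will be the number of BrdU-positive, Ki-67-negative nuclei divided by the total number of BrdU-positive nuclei, pooling sections within each embryo.
7. Genotypes will be compared with the embryo as the unit of analysis, accounting for litter. We will report individual values and the group difference with its confidence interval.

Double-positive nuclei will be read in the usual way, as labeled cells expressing Ki-67 at collection. Because the proportion depends on timing and staining sensitivity, both groups will share the same chase interval and staining batches.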